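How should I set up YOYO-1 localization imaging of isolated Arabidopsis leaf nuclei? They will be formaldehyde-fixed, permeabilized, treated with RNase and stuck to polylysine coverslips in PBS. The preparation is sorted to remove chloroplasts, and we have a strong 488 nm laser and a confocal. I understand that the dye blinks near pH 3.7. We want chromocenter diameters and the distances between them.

**Best answer:** Most people would warn you about chlorophyll fluorescence, but sorting out the chloroplasts deals with that.

Think instead about how the specimen gets from its storage medium to a very different imaging medium. Fixation doesn't guarantee that dimensions survive such a move, and the speed of the change can matter as well as its endpoint.

Here the move spans more than three pH units. Formaldehyde-fixed human nuclei taken abruptly to about pH 3.6 lose roughly 40% of their volume within ten minutes, even in nearly salt-free water, where you might expect swelling. Nobody has established why, so for plant nuclei this is only a suspicion. If they behave similarly, you would report chromocenters as closer together, and perhaps smaller, than they were.

In the human cells, reaching that acidity over hours causes much less distortion and gives better localizations, so start there. Stain with about 12 nM YOYO-1 for 45–60 minutes, wash, and seal in freshly made PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Allow three to five hours for gluconic acid to accumulate, following pH in a parallel preparation. Record when fluorescence is down to about a fifth and isolated flashes appear. Before trusting the sizes, add a spectrally separate, acid-tolerant label and take confocal stacks of the same nuclei before and after acidification. Their volumes and chromocenter spacings should barely change.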